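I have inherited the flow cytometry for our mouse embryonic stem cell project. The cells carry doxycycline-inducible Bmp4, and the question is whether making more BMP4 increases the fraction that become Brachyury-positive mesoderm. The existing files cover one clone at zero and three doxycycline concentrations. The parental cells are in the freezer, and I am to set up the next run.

I need to thaw the parental cells. Tet promoters can leak, and small amounts of BMP4 can shift cell fate, so my zero-dose clone may already make extra mesoderm. Normalizing to it would erase that gain. I will differentiate both lines side by side and compare their positive fractions at every doxycycline concentration, including zero, over three independent runs. RT-qPCR will show whether Bmp4 is raised without drug. If it is, I will treat that sample as a low dose and check any gain in a second clone.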